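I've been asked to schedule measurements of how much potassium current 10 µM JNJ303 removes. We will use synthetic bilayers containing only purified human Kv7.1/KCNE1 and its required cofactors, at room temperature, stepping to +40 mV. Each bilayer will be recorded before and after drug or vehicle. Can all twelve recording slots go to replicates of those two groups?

Most people would worry about unequal channel numbers, but each bilayer supplies its own baseline.

I am assigning a before-and-after difference to one channel, which misleads whenever a drug also reaches something else that feeds the signal. In dendrites, blocking N-type calcium channels also reduces the opening of coupled potassium channels, widening the spike so that calcium entry actually rises.

JNJ303 has its own such problem. It hardly inhibits zebrafish Kv7.1/KCNE1 (IC50 above 100 µM), yet 10 µM prolongs that fish's ventricular action potential by about 16%, probably off-target. There I would require longer late repolarization (APD80 − APD25) and a stronger effect after IKr block before crediting IKs, and it shows neither detectably.

But that error needs a second contributor, and these bilayers contain no other channel. I'll book six drug and six vehicle recordings, interleaved, and report fractional inhibition corrected for the vehicle change.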